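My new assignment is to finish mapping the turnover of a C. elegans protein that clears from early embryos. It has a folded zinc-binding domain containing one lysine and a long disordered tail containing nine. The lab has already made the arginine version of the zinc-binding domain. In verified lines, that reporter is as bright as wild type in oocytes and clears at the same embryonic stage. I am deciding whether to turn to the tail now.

I would hesitate over this negative if several residues in the fold had been replaced together, since one change can hide the stabilization produced by another. But this domain has just one lysine. The construct is already a single-site mutant, with no accompanying changes to hide anything. I can take it at face value: that lysine is not required for clearance.

On to the tail, then. I will replace its nine lysines together, score cells retaining the reporter in embryos of matching age, and break the group down if the protein lingers.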